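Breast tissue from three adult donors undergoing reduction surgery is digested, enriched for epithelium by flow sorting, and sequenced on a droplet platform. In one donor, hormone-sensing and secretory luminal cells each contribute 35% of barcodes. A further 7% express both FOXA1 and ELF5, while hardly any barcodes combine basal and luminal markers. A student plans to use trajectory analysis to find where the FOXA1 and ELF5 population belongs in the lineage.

A quick trajectory could present two attached cells as one bipotent progenitor.

**1. Why do sorting, a low loading-based doublet rate, and scarce basal-luminal mixtures fail to exclude this?**

Loading predicts only accidental sharing of droplets. Luminal neighbors joined by tight junctions can survive digestion and sorting, so doublets concentrate among them, and overall estimates can approach a third. Here, the implied rate is 0.07 / (2 × 0.35 × 0.35), or about 29%, though preferential pairing inflates that estimate.

**2. What should the student do first?**

She should cluster each donor alone and simulate a doublet by averaging the two luminal types' mean normalized profiles. The suspect cluster matches if it correlates at 0.99 or higher, above its correlation with either parent. She should also look for UMI and gene counts exceeding both parents', no unique markers, and concentrated DoubletFinder calls at a 20% expected rate. Meeting all four criteria justifies removal as putative doublets.

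**3. What would justify keeping the cluster?**

Singlet-level counts or distinctive genes, including MKI67 in cycling cells, would justify it. Since these tests are only computational, a new intermediate still needs confirmation by staining or imaging-verified isolation.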